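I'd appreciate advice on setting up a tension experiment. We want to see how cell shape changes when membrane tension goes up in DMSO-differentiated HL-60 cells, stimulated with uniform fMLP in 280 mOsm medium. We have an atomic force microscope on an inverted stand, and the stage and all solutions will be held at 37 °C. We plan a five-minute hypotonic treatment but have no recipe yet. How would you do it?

People usually worry that the added liquid will chill the cells, but yours is prewarmed.

I'd concentrate on the assumption that any appreciable shove will shift the property you want. Anything with slack or feedback can hide a sizeable disturbance, and begins to change only when it runs out of room. You can't calculate that point from the size of the disturbance.

For you, the trap would be the familiar half-strength medium. The cells might crawl on with normal fronts, and you would conclude that their shape withstands high tension. In fact, stimulated HL-60 cells can show no detectable rise in tether force at 140 mOsm. At 70 mOsm, expect a rise along with loss of polarity. Membrane stores and volume regulation might explain this, but that is unsettled. The finding isn't uniform across labs either, so check it on your instrument.

Try one, two and three volumes of water, supplemented to keep fMLP unchanged, for 140, 93 and 70 mOsm. Measure each cell before and about five minutes after dilution. Touch it with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, retract 10 µm, hold, and read the force step when the tether breaks. Discard traces with several steps and tethers lasting over 15 seconds. Do your shape analysis at the gentlest dilution that repeatedly raises force within individual cells.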